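Counting nuclear spots of 53BP1 and γH2AX is meant to reveal how many DNA breaks remain. In some non-dividing repair mutants, both kinds of spot vanish while breaks persist, perhaps through faulty signaling. Because they belong to one pathway, neither can vouch for the other. Any indicators with a common vulnerability have this limitation.

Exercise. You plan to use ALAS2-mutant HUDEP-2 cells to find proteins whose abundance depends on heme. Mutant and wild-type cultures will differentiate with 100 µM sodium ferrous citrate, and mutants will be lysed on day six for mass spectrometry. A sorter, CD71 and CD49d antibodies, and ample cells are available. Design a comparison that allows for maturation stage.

Solution. A two-marker gate seems doubly secure, but one metabolic defect can displace both axes. The surface markers correspond to the spots, and actual stage to the breaks. In these mutants, CD71 and CD49d can both be lower despite less mature morphology, for reasons still unproven. Identical gates could thus pair younger mutants with older wild type, making stage-dependent proteins look heme-dependent.

Control stage by harvest time instead. Establish which culture lags on blinded May-Grünwald-Giemsa cytospins, using nuclear condensation and size. Test that reading with 1 mM 5-aminolevulinic acid, which should yield more mature mutant forms. Then lyse wild type when it looks no more mature than the mutant, for example on day 4.5. Delay alone is unlikely to explain a protein deficit that persists against this earlier sample.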